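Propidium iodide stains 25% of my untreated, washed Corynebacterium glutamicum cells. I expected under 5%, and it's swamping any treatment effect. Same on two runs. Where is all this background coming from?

My best bet is that your preparation is damaging the cells, especially if you wash in water or cold buffer, resuspend roughly or leave pellets standing. Try diluting the culture directly into room-temperature saline or buffer matched to the medium's osmolarity. If washing is essential, spin once at about 4,000 g for five minutes.

Next comes too much dye or a low threshold, so that weak surface staining counts as positive. Titrate propidium iodide from about 1 to 10 µM, stain for ten minutes in the dark and read promptly. Set the threshold using cells killed with 70% isopropanol, and check bleed-through if you also use SYTO 9.

The culture could also contain dead cells carried over from an old preculture, so use exponential cells after several doublings in fresh medium. C. glutamicum forms pairs and clumps too, and in a cytometer one dead cell makes the whole group positive.

To separate these, split one culture into unwashed, normally washed and killed samples, plus an unstained control, and look under the microscope. Fewer positives without washing implicate handling. Positives much dimmer than killed cells suggest dye or threshold problems, while bright single cells before washing point to the culture.

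If the background persists, try SYTOX Green and check your treatment effect by plate counts.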